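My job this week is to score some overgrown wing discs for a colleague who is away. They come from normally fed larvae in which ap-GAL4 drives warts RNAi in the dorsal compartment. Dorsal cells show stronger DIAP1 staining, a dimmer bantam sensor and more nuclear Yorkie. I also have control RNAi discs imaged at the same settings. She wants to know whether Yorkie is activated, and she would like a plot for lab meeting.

Is there any reason to doubt these markers? They become unreliable when the experiment changes insulin or TOR signaling. Too much TOR pushes DIAP1 protein and bantam activity down together even though Yorkie seems unaffected. Too little leaves Yorkie nuclear and underphosphorylated but working poorly at its enhancers. In either case I would want transcriptional reporters, followed by chromatin immunoprecipitation if things disagreed.

Her cross knocks down Warts, the Hippo pathway kinase that directly phosphorylates Yorkie and keeps it in the cytoplasm. Nothing in the design targets TOR. Nuclear entry, extra DIAP1 and extra bantam activity are the expected consequences of removing that restraint, so the standard interpretation applies and these images are enough.

I will outline dorsal and ventral pouch regions, subtract background, and calculate a dorsal-to-ventral ratio per disc for DIAP1 and for the sensor. I will also measure nuclear relative to cytoplasmic Yorkie. Each disc gets one point, plotted beside the controls. If the numbers match what I see by eye, I will tell her that Yorkie is activated.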